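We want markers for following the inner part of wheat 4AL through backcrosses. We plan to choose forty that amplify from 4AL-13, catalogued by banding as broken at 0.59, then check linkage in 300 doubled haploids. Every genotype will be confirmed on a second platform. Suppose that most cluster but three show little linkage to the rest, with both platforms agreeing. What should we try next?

**Best answer:** Most people would blame scoring errors, but agreement between two platforms makes those unlikely.

Notice that all forty choices rest on one reference stock being what everyone takes it for. A stock's private abnormalities pass into any standard built on it, and sound results elsewhere then look wrong. Common laboratory yeast, for example, has a faulty regulator that raises free heme, so healthy strains look deficient against its sensor baseline.

Your linkage data may be the healthy strain in that story, with 4AL-13 setting the distorted expectation. Although nominally a terminal deletion, it holds on to a small segment from near the end of the arm. Markers there pass your selection while lying far from the region you want, so using them could mean keeping the wrong backcross plants.

Before enlarging the population, type all forty across the deletion panel, with at least two independent lines broken farther out, one only slightly beyond 0.59. Keep as proximal only those present in 4AL-13 and the less deleted lines. If your three sit on the fragment, they should be missing from the line broken just beyond 0.59. A larger deletion won't settle this, because absence there mimics a position between the two breaks. Let the combined patterns, ahead of the catalogue values, tell you what each line retains and how the breaks are ordered.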